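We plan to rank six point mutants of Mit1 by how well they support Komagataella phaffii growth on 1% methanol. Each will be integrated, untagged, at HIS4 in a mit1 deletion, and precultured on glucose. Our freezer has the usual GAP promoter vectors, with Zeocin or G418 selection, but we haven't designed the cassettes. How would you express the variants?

Position effects are the usual concern in such a ranking, but your common integration site takes care of them. I would think harder about the fact that the cassette will be the only source of a regulator that the cell normally makes on demand. A promoter earns its reputation for strength in one condition, and may deliver far less than an induced gene in another.

Native MIT1 expression climbs sharply on methanol, just when GAP-driven supply can fall. With the freezer vectors, even normal Mit1 would be scarce, and you might condemn a mutant that works adequately at its proper level.

One GAP-driven copy does not replace native MIT1: it gives lower AOX1 and DAS transcripts, slower growth and delayed formaldehyde clearance. Put each variant under the native promoter, as a verified single copy, with wild-type MIT1 built identically. If you must use GAP, first test one, two and three wild-type copies against that control. Measure MIT1 and its target transcripts before the shift and hourly for four hours, and follow growth and supernatant formaldehyde for several days. Build all six variants at the lowest dosage that matches control growth and clearance. Expect two copies to restore growth, but keep the native promoter for any comparison across methanol concentrations, because that response stays abnormal.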